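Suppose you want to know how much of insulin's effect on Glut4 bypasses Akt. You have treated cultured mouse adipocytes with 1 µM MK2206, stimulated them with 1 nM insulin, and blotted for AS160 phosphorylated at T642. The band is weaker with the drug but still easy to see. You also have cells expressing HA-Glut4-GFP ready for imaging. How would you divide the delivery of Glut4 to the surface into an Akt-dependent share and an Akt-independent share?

You might use the band to estimate how much Akt-driven delivery survives, then correct your shares accordingly. But MK2206 can stop delivery completely while plenty of T642 phosphorylation remains. You would be correcting for function that may not exist, and adding drug to erase the band would invite off-target effects.

So let Glut4 set the dose. Give starved cells vehicle or 0.01 to 10 µM drug in half-log steps for an hour, then 30 minutes with or without insulin. Measure surface HA over GFP without permeabilizing. Divide the insulin-induced rise with drug by the rise with vehicle, and take the lowest dose that brings this fraction within a preset tolerance, say 10%.

Next, confirm that drug-resistant Akt2-W80A restores the response at that dose, remembering that its resistance is established only up to 1 µM. Full block with full rescue means essentially the whole response requires Akt, however dark the band.

Laboratories have had mixed results here, so compare blot and imaging in your own cells before assigning shares.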